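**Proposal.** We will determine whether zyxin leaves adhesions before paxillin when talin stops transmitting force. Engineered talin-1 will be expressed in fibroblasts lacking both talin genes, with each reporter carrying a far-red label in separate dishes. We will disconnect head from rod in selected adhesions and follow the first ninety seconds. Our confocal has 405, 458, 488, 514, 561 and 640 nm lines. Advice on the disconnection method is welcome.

**Review.** Most readers will ask about compensation by talin-2, but your double-null cells dispose of that.

The demanding part is the short window. To order fast events, you need a link that holds under force and then opens promptly. Choosing for strength alone secures only the first property, and a link that lingers makes everything that depends on it look stable.

The natural choice would be a covalent insert, PhoCl or PhoCl2c, in the hope that tension will whisk the pieces apart. In talin, however, neither produces collapse under prolonged 405 nm light at about 1,000 mW/cm², for reasons not understood. Both reporters might stay, and you would wrongly judge them indifferent to force.

I recommend the noncovalent AsLOV2-Zdk2 pair. It is strong enough, rupturing near 24 pN under rising force and surviving talin-scale loads for minutes in darkness. The slowly rebinding V416L variant retains nearly all that strength and gives the most dependable disruption.

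Split after residue 447, making head–mCherry–AsLOV2 and Zdk2–YPet–rod. Show that the chains restore spreading together and that neither does alone. Image them at 561 and 514 nm, since 488 nm would trip the switch. Stimulate with repeated 458 nm pulses, beginning near 3 mW/cm² with four scan iterations, and give a light-insensitive AsLOV2 control the same exposure. Then time each reporter's departure from the moment the rod starts sliding inward.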